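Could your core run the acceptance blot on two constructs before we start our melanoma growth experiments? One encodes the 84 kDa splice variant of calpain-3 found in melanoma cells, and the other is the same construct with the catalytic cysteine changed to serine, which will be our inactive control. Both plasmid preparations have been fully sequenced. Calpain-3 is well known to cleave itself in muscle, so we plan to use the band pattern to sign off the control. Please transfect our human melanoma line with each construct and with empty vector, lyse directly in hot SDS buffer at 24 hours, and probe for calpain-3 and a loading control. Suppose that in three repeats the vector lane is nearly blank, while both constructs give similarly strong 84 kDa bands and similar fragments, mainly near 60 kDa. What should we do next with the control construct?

Fragments in the serine lane would condemn the control only if they had to come from its own catalytic activity. Full sequencing excludes a wrong or reverted plasmid, and replacing the catalytic cysteine with serine should leave essentially no activity. Hot SDS makes cleavage after lysis unlikely, while three concordant repeats make a one-off sample mix-up implausible. The fragments most probably arose in the cells, from the transfected protein.

What produced them? Calpain-3 has exposed insertion sequences that other proteases, including the ubiquitous calpains, could cut to give pieces resembling autolytic products. Endogenous calpain-3 could also cut the mutant. The nearly blank vector lane does not fully exclude this, since an enzyme that destroys itself when active can leave little protein to detect. However, the transfected wild type should then be depleted too, and it accumulates as well as the mutant does.

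That equality is the more informative observation. If self-cleavage were a major route of turnover here, the wild type should show less 84 kDa protein, more fragments or both. Removing its catalytic cysteine changes neither. The simplest reading is that this variant undergoes little autolysis in these cells at 24 hours, and that something else cuts both proteins alike. Behaviour in muscle need not carry over to another splice form in another cell type. The blot therefore cannot certify inactivity, and remaking the mutant would almost certainly reproduce the same pattern. It also leaves the wild type's activity unproven, so equal growth with the two constructs could be misread as showing that catalysis does not matter.

The control should be kept and accepted on its sequence and matched expression, with the band pattern dropped as a criterion. Confidence in its inactivity is high, although the responsible protease remains unidentified. Before growth results are interpreted in terms of catalysis, both proteins should be immunopurified and compared for calcium-triggered autolysis, with calpastatin present to suppress the ubiquitous calpains, to establish that the wild type can do something the control cannot.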